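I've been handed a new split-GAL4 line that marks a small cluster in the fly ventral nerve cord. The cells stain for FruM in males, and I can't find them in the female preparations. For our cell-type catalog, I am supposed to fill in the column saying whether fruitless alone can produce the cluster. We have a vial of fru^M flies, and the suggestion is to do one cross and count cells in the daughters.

What could I enter if that count came back low? Very little, because the daughters would be fru^M/+. Male Tk-GAL4 neurons are only partly specified in such females, yet fully specified in fru^M/fru^4-40 females. Each has one FruM-producing copy, so I can't assume that one copy settles things. This is established for just one class, and I need both genotypes to learn whether mine behaves similarly.

My first job is getting fru^4-40 into the driver stock, by recombination if a third-chromosome transgene requires it. I'll score the two female groups separately, beside ordinary females and +/+, +/fru^4-40 and fru^M/fru^4-40 males. Adding fru^F/fru^4-40 males covers necessity.

I won't tidy the pattern with fru^FLP, since that hypomorph introduces yet another allele combination. Projections and FruM staining will identify the cells, including dim ones. Then I'll compare counts per side by ANOVA and Tukey's test and check registered tracings.

A full cluster over the deficiency earns a "yes" in the catalog. If it falls short there too, doublesex is worth pursuing.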